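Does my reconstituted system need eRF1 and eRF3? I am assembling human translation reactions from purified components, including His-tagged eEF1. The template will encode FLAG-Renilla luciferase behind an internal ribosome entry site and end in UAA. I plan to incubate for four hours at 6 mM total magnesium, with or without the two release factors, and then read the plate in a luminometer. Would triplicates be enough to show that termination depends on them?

The four-hour incubation with only a light reading is what stands out. Under these conditions, omitting eRF1 and eRF3 barely lowers Renilla activity, so triplicates could all miss a real defect. What changes is size: some product moves into slower, RNase-resistant bands, probably because a mismatched aminoacyl-tRNA reads the stop codon. This happens with all three stops. Not every lab gets the same result, so check your reporter at your own time and magnesium concentration.

1. Prepare complete reactions, reactions without both release factors, and reactions without eEF2. The last set shows what true loss of synthesis looks like.
2. Make sure FLAG is at the N terminus. From the first experiment, split every reaction between the luminometer and an anti-FLAG Western blot. This matters most.
3. Find the next in-frame stop and the transcript end. Allow 0.11 kDa per added codon, so 40 codons add about 4.4 kDa, and pick a gel that resolves the difference.
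4. Examine the entire lane and scale up faint reactions, because shifted bands can be barely visible. If the abundant eEF1 distorts the gel, nickel resin is one way to remove it.
5. Treat an aliquot with RNase A at 0.1 μg/μl for 15 minutes at 32 °C. Run it beside untreated material on a neutral-pH gel, which preserves peptidyl-tRNA. A shift that vanishes indicates peptidyl-tRNA, while one that remains points to a longer polypeptide.

If omission cuts activity sharply, keep using the luminometer. If activity stays high and shifted bands appear, score the shift as your termination defect. If it stays high with no shift, measure peptide release directly and test for contamination, for example by blotting each cell-derived component, at its per-reaction amount, for both factors beside standards diluted to 1/50 of the working dose.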